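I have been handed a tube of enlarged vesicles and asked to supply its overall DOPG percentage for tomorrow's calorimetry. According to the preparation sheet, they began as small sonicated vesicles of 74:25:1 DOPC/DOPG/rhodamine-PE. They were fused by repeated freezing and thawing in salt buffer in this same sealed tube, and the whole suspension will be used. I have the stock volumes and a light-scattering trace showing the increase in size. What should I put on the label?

Could fusion have changed the ratio? It would matter if these had been fused in fluorinated-oil droplets and released, since that route retains DOPG about three times as well as the other two lipids, possibly because they escape into the oil. But this sample stayed in buffer in one tube, and nothing was separated or discarded. The overall proportions are still those that went in, so I need no retention measurements. I will check the stock arithmetic, mix the suspension well, and label it 25 mol% DOPG.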